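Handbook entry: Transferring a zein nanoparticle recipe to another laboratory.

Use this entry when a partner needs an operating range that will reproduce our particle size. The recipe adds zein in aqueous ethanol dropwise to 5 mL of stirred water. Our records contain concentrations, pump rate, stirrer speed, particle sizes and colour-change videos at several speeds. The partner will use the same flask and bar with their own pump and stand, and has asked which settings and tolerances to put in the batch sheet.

Most people would plot mixing time against rpm and quote an acceptable speed range. That leaves the partner free to mount the needle anywhere. A drop falling a few centimetres can disperse in a fifth to an eighth of the time, while doubled rpm brings it to a third to a fifth. Their stand could thus matter more than a large speed error.

1. **Map both settings.** Combine clamped needle-to-liquid distances of 0, 1.75 and 3.5 cm with 200, 400 and 800 rpm. All nine are needed because gentle stirring can cancel the advantage of falling.
2. **Prepare clear images.** Backlight the flask in a water bath with flat walls, since reflections distort intensity readings.
3. **Make mixing visible.** Neutralise acidified methyl red and thymol blue with a single drop carrying equivalent base. Capture four or more runs per condition at 240 frames per second to resolve fast events and estimate variation.
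4. **Use an objective endpoint.** Track the standard deviation of normalised green intensity within an unchanging region. Report when it completes 95% of its approach to the mean of the final ten frames, so both sites score alike.
5. **Allow for noise.** Repeats can differ by seconds, making small differences unsafe grounds for a tolerance.
6. **Make real batches.** Measure size, polydispersity and yield at the centre and edges of the proposed range, because quicker mixing can come with poorer recovery.
7. **Preserve needle shear.** Keep 32Q/(πd³) constant, where Q is flow rate and d is bore diameter. Sensitive proteins can begin assembling inside the needle.
8. **Specify height and speed as a pair.** Give tolerances for each within the range that produced acceptable particles, with height referenced to the liquid surface.

Ask the partner to verify the chosen pair. The rough ratios above have not been established across vessels, solvents or sustained feeding.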